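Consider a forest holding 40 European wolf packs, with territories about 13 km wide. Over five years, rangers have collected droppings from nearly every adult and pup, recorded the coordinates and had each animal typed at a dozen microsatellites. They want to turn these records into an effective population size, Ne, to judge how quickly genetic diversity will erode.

Fewer parents produce more shared parentage, so estimated Ne varies inversely with sibling frequency. Undispersed pups inflate that frequency within territories. Therefore, thin first-degree pairs within about 13 km before running COLONY.

Extrapolating suggests that wider thinning raises Ne further. But distant relatives include settled breeders, and removing them also shrinks the sample. Estimates can instead fall by around two-fifths between 10 and 25 km, though evidence is sparse and the mechanism unconfirmed.

The distance therefore needs an outside check. Try several, favouring the one that tracks demographic Ne, approximately the pack count, here 40.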